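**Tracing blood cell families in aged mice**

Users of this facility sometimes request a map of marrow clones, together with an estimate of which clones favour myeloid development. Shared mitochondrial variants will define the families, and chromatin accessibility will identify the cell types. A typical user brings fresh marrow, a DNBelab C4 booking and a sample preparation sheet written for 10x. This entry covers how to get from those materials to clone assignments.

1. **Fix washed cells in 1 mL of precooled absolute methanol for 10 minutes on ice.** This choice matters most. On C4, the sheet's formaldehyde gives sparse mtDNA, so variants are missed and relatives appear unrelated. With methanol, expect about half of marrow fragments to be mitochondrial. Transcription start site enrichment also benefits. Crosslinks blocking the polymerase are the suspected, unconfirmed cause.

2. **Remove the fixative.** Centrifuge at 300 × g, gently resuspend in 1 mL of cold PBS and centrifuge again. All spins last 5 minutes at 4°C.

3. **Permeabilize on ice for 10 minutes.** Use 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Excluding Tween-20 and digitonin helps retain mtDNA.

4. **Clear the detergent.** Perform three 1 mL washes at 400 × g, using the same buffer at pH 7.4 without NP-40. Resuspend in PBS with 1% BSA, count with DAPI and tagment.

5. **Run pilot controls, because the supporting evidence is narrow.** A human–mouse mixture should show below 1% mitochondrial contamination and around 2% mixed droplets. Leakage can create false families. Aggregate peaks should closely resemble those from standard nuclei sequenced equally deeply.

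6. **Mask nuclear copies of mtDNA before alignment.** They otherwise divert mitochondrial reads.

7. **Budget from the pilot, since yield varies by cell type.** Mapped read pairs per cell = target depth × mitochondrial genome length / (mtDNA fraction × usable bases per pair × nonduplicate fraction). Cell typing also needs several thousand unique nuclear fragments per cell.

8. **Group cells by well-supported variants, then compare each group's myeloid share.** Depth alone cannot make very rare calls trustworthy. Validate those with an assay more sensitive than Sanger sequencing.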